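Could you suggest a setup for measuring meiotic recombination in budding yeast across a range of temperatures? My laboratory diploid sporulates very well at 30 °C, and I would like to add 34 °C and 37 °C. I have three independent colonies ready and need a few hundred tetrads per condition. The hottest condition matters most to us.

Run the entire series on sporulation agar (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Close to a strain's heat limit, the customary shaken liquid can yield hardly any spores even when meiosis is quite possible on plates.

Concentrate each 5 mL overnight YPD culture into 450 µL sterile water, spread 150 µL per plate, and leave for ten days at each temperature. Many backgrounds fail at 37 °C either way, so pilot yours in both formats and compare counts of four-spored asci before settling for less heat or a brief pulse.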